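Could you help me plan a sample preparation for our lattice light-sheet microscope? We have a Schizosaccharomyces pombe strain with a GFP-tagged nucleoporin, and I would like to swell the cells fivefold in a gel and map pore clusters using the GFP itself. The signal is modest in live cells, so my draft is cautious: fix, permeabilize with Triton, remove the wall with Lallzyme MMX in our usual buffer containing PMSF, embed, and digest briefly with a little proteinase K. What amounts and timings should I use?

Take both the PMSF and the early Triton out of your draft. Lallzyme carries weak protease activity that appears to do part of the homogenization when proteinase K is minimal. Inhibiting it can leave cells unexpanded or distorted. Skipping permeabilization protects the GFP instead, possibly by making it harder for that protease to reach.

1. Fix for 10 minutes in 3.2% paraformaldehyde with 0.1% glutaraldehyde. Wash in PBS, then twice in citrate/phosphate buffer, pH 5.8, containing 1.2 M sorbitol.
2. Incubate about 6 OD units in 1 ml of that buffer with 100 mg/ml Lallzyme for two hours at 30°C, free of inhibitors and detergent. Check the dose for your lot, since 10 mg/ml is also in use.
3. Wash twice in PBS with 1.2 M sorbitol, anchor overnight in that buffer with 0.1 mg/ml Acryloyl-X, and wash again.
4. Cast the gel with 0.05% fresh glutathione, which shields GFP from polymerization radicals. Adding more softens the gel.
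5. Assay your proteinase K by tyrosine release from casein, reading Folin color at 660 nm against tyrosine standards. Divide 3 U/ml by the active fraction to find the nominal dose.
6. Apply that dose for 30 minutes at 37°C in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Expand in water.

Before booking the light sheet, confirm that cell width and nuclear diameter have both grown about fivefold. Hourglass shapes mean leftover wall, while small cells at the gel bottom suggest too little proteolysis. Keep the lowest proteinase K dose that gives uniform expansion, and titrate again if the wall step changes.

The evidence on inhibitors is qualitative and the mechanism is inferred, so you may want to check it by carrying one aliquot through with PMSF.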